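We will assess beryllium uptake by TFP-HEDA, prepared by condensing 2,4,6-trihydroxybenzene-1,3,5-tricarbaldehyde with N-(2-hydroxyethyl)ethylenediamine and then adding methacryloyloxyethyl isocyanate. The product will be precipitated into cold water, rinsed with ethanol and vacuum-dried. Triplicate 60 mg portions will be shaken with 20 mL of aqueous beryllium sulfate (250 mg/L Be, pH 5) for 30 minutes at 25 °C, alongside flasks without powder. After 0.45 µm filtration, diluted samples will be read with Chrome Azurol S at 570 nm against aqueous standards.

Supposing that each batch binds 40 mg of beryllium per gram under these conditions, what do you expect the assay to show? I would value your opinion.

The assay should show about 130 mg/L beryllium remaining, against about 250 mg/L in the flasks without powder, which is 48% removal. Each flask starts with 5.0 mg, and 60 mg of powder binding 40 mg/g takes out 2.4 mg, leaving 2.6 mg in 20 mL.

I considered whether the powder might dissolve or shed fragments that distort the reading. To matter, these would have to absorb at 570 nm or keep a sizeable share of the beryllium away from the dye. However, the product is isolated by precipitation into water and rinsed with ethanol, so little should dissolve in 30 minutes, and filtration removes suspended powder. Even a 5% loss would give only roughly 0.2 mM dissolved material against 14 mM remaining beryllium. The samples also need diluting roughly several hundredfold for Chrome Azurol S, which would make any yellowish leachate colour negligible.

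Aqueous standards are therefore suitable. After correcting for dilution, the triplicates should read roughly 120 mg/L below the controls and return an uptake close to 40 mg/g.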